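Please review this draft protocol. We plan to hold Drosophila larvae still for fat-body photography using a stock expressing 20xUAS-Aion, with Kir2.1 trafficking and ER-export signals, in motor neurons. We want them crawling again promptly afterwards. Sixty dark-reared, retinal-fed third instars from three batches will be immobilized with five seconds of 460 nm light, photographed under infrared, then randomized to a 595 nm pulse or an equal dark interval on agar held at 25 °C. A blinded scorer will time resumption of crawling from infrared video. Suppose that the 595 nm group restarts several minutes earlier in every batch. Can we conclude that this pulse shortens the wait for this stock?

The claim is that a 595 nm pulse shortens the wait in this stock, so any competing explanation must produce a difference of several minutes between randomized groups. Aion is a step-function anion channel that stays open for many minutes after blue light and can be closed by orange light. Once it closes, membrane conductance should recover far faster than the difference being measured. The Kir2.1 sequences are only targeting motifs and add no potassium conductance that would prolong paralysis.

Heating by the pulse is one candidate. At ordinary optogenetic intensities, a translucent larva absorbs little orange light, and heat diffuses across a millimetre of wet tissue in seconds, here into agar held at 25 °C. Visual startle is another, but larval photoreceptors respond weakly at 595 nm, and arousal would hardly drive crawling through silenced motor neurons. Even if either contributed, it would still be an effect of the pulse, and the proposed conclusion names no mechanism.

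Unintended switching during photography or scoring is negligible, because infrared lies well outside the channel's useful absorption range and both groups receive it. Differences in retinal uptake, expression or larval age could shift individual recovery by minutes, but randomization after photography prevents them from systematically favouring one group. With about thirty larvae per arm and the same large advantage in all three batches, a chance imbalance is an unlikely explanation. Uncertainty over the first crawling wave amounts to seconds, and the scorer is blinded, while the matched dark interval accounts for time spent delivering the pulse.

None of these poses an appreciable risk to the inference. The protocol can go ahead as drafted, and the stated result would support concluding that the pulse shortens the wait for this stock under these conditions.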